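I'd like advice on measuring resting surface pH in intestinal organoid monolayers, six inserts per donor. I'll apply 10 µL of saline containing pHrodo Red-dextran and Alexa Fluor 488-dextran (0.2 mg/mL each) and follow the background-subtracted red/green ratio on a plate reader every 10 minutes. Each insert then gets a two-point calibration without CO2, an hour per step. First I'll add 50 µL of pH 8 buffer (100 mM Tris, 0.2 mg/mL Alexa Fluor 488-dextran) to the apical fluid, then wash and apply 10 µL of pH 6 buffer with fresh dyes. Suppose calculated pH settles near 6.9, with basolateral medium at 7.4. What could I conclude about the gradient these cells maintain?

Your reading depends on both calibration points having the same dye proportions as the measurement. Increasing the volume sixfold would be largely harmless if both dyes were diluted together, because the ratio would cancel it. However, your pH 8 buffer contains Alexa Fluor 488-dextran and no pHrodo. Green stays at 0.2 mg/mL while red is diluted sixfold, so the pH 8 ratio comes out about six times too low. The pH 6 point, with both dyes fresh, is unaffected.

Because pHrodo dims as pH rises, this exaggerates the calibration slope and makes intermediate readings look too acidic. As a rough illustration with linear interpolation, if the true pH 8 ratio is a quarter of the pH 6 ratio, your 6.9 becomes about 7.15. If it is 40%, you get 7.4, and if it is half, about 7.65. The error is therefore comparable to your entire apparent gradient, and it would recur in every insert.

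You could not conclude that these cells maintain a surface 0.5 units more acidic than the medium. The true pH is probably higher, and the gradient could be smaller, absent or reversed. Put both dyes in the pH 8 buffer at 0.2 mg/mL, ideally washing and applying 10 µL as you do at pH 6, and add standards near pH 7 and 7.4 to check curvature. For existing data, multiplying the pH 8 ratio by six gives an approximate correction, provided the apical volume was still near 10 µL.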